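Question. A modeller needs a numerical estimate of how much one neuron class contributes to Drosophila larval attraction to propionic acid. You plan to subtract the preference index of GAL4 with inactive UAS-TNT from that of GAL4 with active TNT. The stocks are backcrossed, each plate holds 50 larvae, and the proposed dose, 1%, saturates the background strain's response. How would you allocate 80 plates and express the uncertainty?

Model answer. A subtraction isolates one effect only if everything else cancels, and here its two terms come from different strains. An effect belonging to just one strain survives as a systematic error. Replication narrows the confidence interval without moving it toward the right value.

Forty plates per group would thus measure silencing plus any independent deficit of the active line, and the model could give these neurons too much weight.

The active UAS-TNT strain can apparently lower attraction without being driven, even after backcrossing and at a saturating wild-type dose. Leakage or the insertion may be responsible. No standard correction exists, and the inactive line cannot supply one.

Add each TNT line crossed to the background strain. Schedule a preliminary dose series for these and driver with inactive TNT, including 5%, and fix the lowest concentration that attracts all three well and about equally. Then give 20 plates to each of the four genotypes, run together, treating the plate as the replicate.

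Fit a two-way ANOVA on driver presence and TNT form, requiring silenced larvae to differ in post-hoc tests from both driver with inactive TNT and active TNT alone. Give the modeller (driver with active − driver with inactive) − (active alone − inactive alone), with its confidence interval and the concentration to which it applies.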